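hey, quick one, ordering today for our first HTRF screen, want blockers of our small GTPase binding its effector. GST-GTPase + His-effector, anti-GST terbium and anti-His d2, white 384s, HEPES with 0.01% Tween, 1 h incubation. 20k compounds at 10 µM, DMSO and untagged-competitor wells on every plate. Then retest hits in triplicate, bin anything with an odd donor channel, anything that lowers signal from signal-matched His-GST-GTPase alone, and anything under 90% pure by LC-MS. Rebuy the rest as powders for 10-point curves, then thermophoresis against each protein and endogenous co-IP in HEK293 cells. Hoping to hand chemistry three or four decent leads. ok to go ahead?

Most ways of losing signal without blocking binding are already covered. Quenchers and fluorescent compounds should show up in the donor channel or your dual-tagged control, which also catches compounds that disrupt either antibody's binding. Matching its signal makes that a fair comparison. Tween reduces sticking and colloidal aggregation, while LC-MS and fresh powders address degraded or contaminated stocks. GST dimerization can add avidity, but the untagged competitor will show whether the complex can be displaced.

What remains is whether everything you bin is really an artifact. Is there anything in the control well that a true hit could act on? There is, because His-GST-GTPase leaves out the effector but still contains your target. A compound that binds the GTPase could change how the tags are oriented or, since GST dimerizes, how neighboring molecules pack and transfer energy. Either could lower the signal without touching the antibodies or dyes.

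I can't tell whether your construct will respond that way, but this control alone cannot separate target binding from interference. A false hit that slips through still faces thermophoresis and co-IP, whereas a real binder discarded here never gets another test. You could lose the very compounds chemistry most wants and never know.

Go ahead, but add His-tagged GST to today's order and base the rejection on that instead. Run it beside the dual-tagged GTPase at the same concentration, with the same antibodies and buffer, and drop compounds that inhibit it at doses active in the screen. Hits that spare it stay in even if they lower His-GST-GTPase, and go on to thermophoresis against the GTPase without GST to see whether they really bind.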